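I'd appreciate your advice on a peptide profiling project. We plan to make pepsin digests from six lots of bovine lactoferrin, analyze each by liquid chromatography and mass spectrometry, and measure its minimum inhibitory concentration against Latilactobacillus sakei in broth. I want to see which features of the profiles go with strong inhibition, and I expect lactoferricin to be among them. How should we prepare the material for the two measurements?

Settle how you will stop the pepsin first. The routine 80 °C for 15 min gives a digest roughly twenty times less active than a pH stop against one strain of L. sakei, and yours could behave similarly. You could end up matching peaks to barely measurable inhibition. Lactoferricin's tolerance of heat does not vouch for the rest of the mixture.

Digest each lot at 5% (w/v) with porcine pepsin at 3% of the protein mass, for 4 h at pH 3.0 and 37 °C. Then stir in 1 M NaOH gradually to pH 8.0. Take both the profiling and assay aliquots from this stock, and include an enzyme and salt blank in the assay.

Avoid testing only the small peptides. The filtered fraction below 10 kDa, where free lactoferricin should be, shows no detectable activity, and the 10–50 kDa fraction is about sixtyfold weaker than the whole digest, although losses on the filters may contribute.

Relate your profiles to the potency of whole, pH-stopped digests, and fractionate only afterward.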